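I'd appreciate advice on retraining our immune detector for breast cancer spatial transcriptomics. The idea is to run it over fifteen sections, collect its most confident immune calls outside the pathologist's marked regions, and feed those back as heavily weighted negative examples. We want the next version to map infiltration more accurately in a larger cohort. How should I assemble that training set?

First establish which of those calls are actually mistakes. Pathologists' markings on breast cancer sections can leave whole infiltrates out, so correct detections get filed as false positives. Any that enter your negative set would teach the detector to ignore real lymphocytes.

Define the disputed set as unmarked spots with a predicted immune proportion over Q3 + 1.5 × IQR, the upper quartile plus one and a half interquartile ranges. From each slide, draw an equally large random set of other spots, along with marked immune spots. Send 100 × 100 micron H&E crops of all three sets to a second pathologist, blind to set, prediction and markings, for low, middle or high infiltration grades coded 1–3. Check whether disputed spots outrank random ones by a one-sided Wilcoxon rank-sum test, and use the marked spots to see how accepted infiltrates are graded.

For retraining, retain marked regions as positives, remove confirmed infiltrates from the negatives, and reserve the heavy negative weight for disputed spots that the blind reader grades low.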